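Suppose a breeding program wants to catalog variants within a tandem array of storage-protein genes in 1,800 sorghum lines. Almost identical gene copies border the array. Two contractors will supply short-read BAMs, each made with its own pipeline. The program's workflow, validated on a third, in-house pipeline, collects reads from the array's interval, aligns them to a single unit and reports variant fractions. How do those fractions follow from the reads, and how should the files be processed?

Start with all reads from one line. A genome alignment pipeline P assigns their positions, and extraction keeps the set S(P) lying inside the interval. After realignment, the fraction at a site is

f(P) = variant-bearing reads from S(P) / all reads from S(P) covering that site.

Both counts depend on P. Realignment only rearranges members of S(P), so an excluded read stays excluded. Two pipelines can therefore give different calls despite identical later steps, whether the difference lies in software, reference, options or filters. Using the validated P removes this source of variation.

The derivation gives no size for the effect. A substantial accuracy loss is known in human exomes at LPA KIV-2, but in sorghum it is a risk to be checked.

Since remapping 1,800 lines is expensive, take about eight per contractor, covering any known subtypes. Process each from the delivered BAM and from a full in-house remapping. Compare extracted reads, subtype assignments, calls and fractions. Agreement establishes consistency, while accuracy needs independent data.

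Keep a contractor's BAMs if its subset agrees. Otherwise, remap all its samples to the whole genome before extracting.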